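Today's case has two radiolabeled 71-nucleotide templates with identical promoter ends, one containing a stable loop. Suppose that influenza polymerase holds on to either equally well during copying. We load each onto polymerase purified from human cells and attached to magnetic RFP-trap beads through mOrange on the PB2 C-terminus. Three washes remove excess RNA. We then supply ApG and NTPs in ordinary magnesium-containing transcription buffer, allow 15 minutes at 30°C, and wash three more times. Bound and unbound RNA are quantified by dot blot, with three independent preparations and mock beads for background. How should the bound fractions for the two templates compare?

Each bound fraction is the RNA remaining on the beads divided by the total bound and released after loading. The two templates have the same length and promoter ends and meet the same enzyme, buffer and washes, so the question is whether anything besides retention could separate them.

One possibility is that the tag or the beads inactivate the polymerase, leaving templates bound because they were never copied. A C-terminal PB2 fusion lies away from the PB1 active site, and ApG priming needs no cap snatching, so complete inactivation is unlikely, although some idle complexes are to be expected. More importantly, the same preparation serves both templates. Idle complexes hold both through identical promoter ends, and active complexes hold both equally by assumption. Any mixture of the two therefore gives similar fractions. Inactivity could conceal a real difference, but here there is none to conceal.

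The loop itself might also affect loading or detection. It could reduce the amount initially bound, but excess RNA is washed away before the reaction, and each template is expressed against its own recovered total. Differences in labeling or membrane capture likewise largely divide out, because they apply to both portions of the same RNA. To distort the comparison, the loop would have to cause substantial nonspecific sticking to the beads, which is unlikely for one hairpin after repeated washes and would show up on the mock beads.

The two bound fractions should therefore be about equal after background subtraction, within the scatter of the three preparations. Both will probably be high, although the absolute level cannot be predicted from these details. Arguing in reverse, from equal fractions to equal retention during copying, would require evidence of synthesis and a check on rebinding, but the prediction from the stated premise holds.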